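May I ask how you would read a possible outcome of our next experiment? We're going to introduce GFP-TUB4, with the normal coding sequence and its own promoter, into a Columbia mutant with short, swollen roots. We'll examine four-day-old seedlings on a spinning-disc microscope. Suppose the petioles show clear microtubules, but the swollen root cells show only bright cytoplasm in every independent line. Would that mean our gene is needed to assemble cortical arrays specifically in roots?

No. That reporter gives the same pattern without your mutation: it labels cortical microtubules in shoots and stays cytosolic in roots. Agreement among independent lines is expected, so it would add no support for an assembly defect. Here is what I would do.

1. Find out whether the arrays are there. Stain roots from mutant siblings and nonmutant controls with anti-tubulin antibody. Intact arrays in roots with diffuse GFP point to poor incorporation of the fusion. Scant GFP would instead suggest an expression problem. Arrays disrupted only in the stained mutant would be real evidence of a microtubule phenotype.

2. Change the reporter for live work, which is the essential step. Replace Thr166 with alanine in the full-length TUB4 cDNA. T166A gives strong root labelling, whereas an aspartate at that site does not improve it.

3. Clone it into pGWB6 with GFP at the N terminus, and substitute the 1535 bp upstream of the TUB4 start codon for 35S. GFP-TUB4 expressed from 35S can impair growth and survival, which would badly confuse a short-root phenotype. Keep the endogenous tubulins present, and don't assume that another tag or isotype would respond to the same substitution.

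4. Establish the line in nonmutant Columbia first. Image the root zone that swells in your mutant, comparing T166A with the original fusion. Look for strongly marked filaments, and accept some cytoplasmic background.

5. Measure root elongation and twisting against untransformed Columbia. This construct causes no obvious growth or shape defects, but even slight ones would matter for your question. Validate dynamics with an independent marker before you report rates.

Once a T166A line passes, cross it into the mutant so that both genotypes carry the same insertion. Base your conclusion about the gene on that comparison and the antibody staining.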